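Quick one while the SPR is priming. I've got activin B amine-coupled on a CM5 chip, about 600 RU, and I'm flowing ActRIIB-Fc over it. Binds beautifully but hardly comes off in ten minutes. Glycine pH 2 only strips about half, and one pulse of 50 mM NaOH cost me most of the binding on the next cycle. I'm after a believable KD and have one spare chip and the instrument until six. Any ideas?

The likeliest problem is avidity: dimeric ActRIIB-Fc bridges a dense surface of dimeric activin, on top of an already tight interaction. I'd use the spare chip to capture the receptor and run single-cycle kinetics, so the activin never has to survive regeneration.

1. Couple anti-human Fc, assuming a human fusion, or Protein A to two flow cells, keeping one as the reference. Allow about an hour.
2. Capture only 30 to 60 RU of receptor, aiming for an Rmax around 10 to 20 RU. Sparse receptor reduces bridging and rebinding.
3. Dilute activin B in HBS-EP+ with 0.1 to 0.5 mg/mL BSA in low-binding tubes, matching the running buffer. Check the top concentration for sticking to the reference, and raise NaCl to 300 mM if needed.
4. After two startup cycles, inject five threefold steps from about 0.12 to 10 nM, for 180 seconds each at 50 to 100 µL/min. Finish with 30 minutes of dissociation, and run an identical buffer cycle to subtract capture drift.
5. Regenerate anti-human Fc with 3 M magnesium chloride for 30 seconds, or Protein A with glycine pH 1.5, then capture fresh receptor.
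6. If time allows, repeat at half the capture level. Faster dissociation there means bridging or rebinding still matters.

You need at least about 5% signal loss to trust the off-rate. If you see less over 30 minutes, report it as slower than roughly 3 × 10⁻⁵ per second and give the KD as an upper limit.

If you have no capture reagent, couple 50 to 100 RU of activin to a fresh flow cell, ideally an unused one on the current chip. Run the blanks first, then one single-cycle series without regeneration. I wouldn't reuse the NaOH-treated surface, as that activin is probably damaged.

Call today's result an apparent KD, since both partners are still dimers. For a true 1:1 value, flow monomeric ActRIIB ectodomain over sparse activin another day.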